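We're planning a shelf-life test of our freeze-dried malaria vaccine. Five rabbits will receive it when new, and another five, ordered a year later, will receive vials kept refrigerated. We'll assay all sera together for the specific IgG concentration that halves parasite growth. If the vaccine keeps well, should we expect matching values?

Not necessarily. Each time point has replicates from just one setting, and such replicates can agree while all being displaced together. Similarly, tests for weak gene flow can agree across small sets of species, then reverse when more species enter.

Your setting is the rabbit order, which changes along with vaccine age. Modest evidence shows potency per microgram of specific IgG varying two- to threefold between identically vaccinated cohorts, for unknown reasons. That could mimic spoilage or conceal it, even with sera assayed together.

At one year, randomize a single order among aged vaccine, a reference known to be intact, and negative control. Immunize concurrently and judge storage from those groups. Assay the first sera when collected, and retest them at one year only to separate measurement drift, seen against their original values, from a cohort or lot effect, seen against the fresh reference group.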